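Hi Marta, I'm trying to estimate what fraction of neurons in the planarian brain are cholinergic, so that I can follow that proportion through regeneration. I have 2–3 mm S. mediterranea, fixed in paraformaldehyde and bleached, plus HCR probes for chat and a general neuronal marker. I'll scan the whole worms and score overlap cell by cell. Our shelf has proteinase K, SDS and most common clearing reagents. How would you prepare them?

Treat your bleached worms with DEEP-Clear S1 for 30 minutes at 37°C before prehybridizing. Your fraction will be biased if either marker is too faint inside the brain, and S1 substantially boosts both deep labeling and cell brightness. Proteinase K mostly aids penetration and contributes nothing alongside S1, so skip it.

Do the four 30-minute probe washes at room temperature for roughly triple the signal, and confirm specificity with negative controls. Mount in ProLong Glass, because Scale S4 kills the fluorescence. Evidence across transcripts is thin, so hand-check both channels in deep slices.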